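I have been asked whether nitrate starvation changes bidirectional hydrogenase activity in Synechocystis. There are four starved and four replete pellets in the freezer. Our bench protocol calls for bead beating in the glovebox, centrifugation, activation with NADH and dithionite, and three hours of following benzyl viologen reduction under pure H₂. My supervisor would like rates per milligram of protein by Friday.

The natural first move is to assay the supernatant directly and trust the glovebox. But anoxic handling alone may leave me with half the attainable rate and a trace that dies in half an hour or so.

I will therefore desalt anaerobically, then add fresh reduced glutathione to 2.5 mM. Each 0.5 mL sample goes through a 5 mL column equilibrated with 25 mL of anoxic buffer (50 mM phosphate, pH 6.8, 10% glycerol). I will collect about 2.5 mL, measure protein, and dilute to 0.5 mg/mL as the glutathione goes in. The column probably removes inhibitors or leftover oxygen, and the thiol probably helps reactivation, though neither explanation is proven.

The benefit is untested with our NADH/dithionite activation and pure H₂. My first run will compare raw, desalted, and desalted-plus-glutathione portions of one lysate under those conditions, with matching enzyme-free blanks because dithionite itself reduces viologen.

Then I will prepare all eight samples identically and compare their first, steepest, and 120–150 minute half-hour windows.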